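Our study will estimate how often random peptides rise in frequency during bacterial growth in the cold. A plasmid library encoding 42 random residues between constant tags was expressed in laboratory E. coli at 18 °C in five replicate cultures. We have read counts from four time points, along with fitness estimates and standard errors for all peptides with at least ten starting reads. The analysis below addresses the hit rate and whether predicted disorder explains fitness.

The unit of analysis will be the sequence family. Cloning and propagation can generate close variants that survive read filtering and appear in all cultures. Treated separately, they let one founder dominate the estimates and exaggerate precision.

Before testing anything, we will calculate pairwise Hamming distances, tags included, substituting edit distance for unequal lengths. We will run single-linkage clustering at successive cutoffs and select one within a stable range. If none exists, we will inspect alignments and report several cutoffs. We will tabulate sequence totals, family totals and hits in the largest families.

The member with the greatest weight, w = 1/SE², will represent each family regardless of its fitness. The hit rate and binomial interval will use significantly rising representatives divided by families.

The disorder model will include a random family effect and be checked using representatives alone. For R², we will regress family means, Σwx/Σw, with weights Σw.

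Conclusions will apply to detectable families, and a rise will mean only that a lineage exceeded the population mean.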